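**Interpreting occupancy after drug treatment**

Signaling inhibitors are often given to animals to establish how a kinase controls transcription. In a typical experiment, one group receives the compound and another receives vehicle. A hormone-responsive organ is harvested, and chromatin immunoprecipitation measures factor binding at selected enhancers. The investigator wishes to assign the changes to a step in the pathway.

Predictions from the intracellular pathway can fall short severalfold, because the compound may also raise the hormone that drives it. Among salt-inducible kinase inhibitors, YKL-05-099 can raise parathyroid hormone and bring kidney enhancer phospho-CREB to hormone-stimulated levels. SK-124 can recruit CRTC2 without doing either. Such rises are not universally observed, so test each system as follows, giving priority to the first two steps.

1. Measure the gene's activating and suppressing hormones from about 30 minutes to 24 hours, including harvest. Routine blood chemistry cannot replace this.
2. Compare matched vehicles, the hormone, and two structurally unrelated inhibitors, one of which leaves the hormone unchanged.
3. Choose each treatment's harvest from its own time course, since hormone responses can fade within an hour.
4. Immunoprecipitate one reporter of target inhibition and one of upstream signaling. Divide treated by vehicle normalized density, watching for low raw counts.
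5. Once both drugs show target engagement, regard shared effects as probably on-target, and effects exclusive to the hormone and the hormone-raising drug as probably indirect.
6. Block the hormone or its receptor. Direct effects should survive while indirect ones disappear.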